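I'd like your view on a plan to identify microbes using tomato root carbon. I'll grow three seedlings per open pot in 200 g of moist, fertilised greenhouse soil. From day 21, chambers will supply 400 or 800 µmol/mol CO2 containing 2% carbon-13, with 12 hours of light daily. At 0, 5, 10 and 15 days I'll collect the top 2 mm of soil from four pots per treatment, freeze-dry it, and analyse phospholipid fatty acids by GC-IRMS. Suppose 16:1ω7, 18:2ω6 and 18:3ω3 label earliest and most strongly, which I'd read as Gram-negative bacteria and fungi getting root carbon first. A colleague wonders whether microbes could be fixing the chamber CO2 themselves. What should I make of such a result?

Consider a cell in the top 2 mm of your soil. It has had moisture, fertiliser and light for three weeks, which favours algae and cyanobacteria. Once labelled CO2 arrives, these organisms fix it within minutes, whereas tomato carbon must pass through leaves and roots, mostly below your sample, and is diluted by unlabelled carbon along the way.

Your markers cannot separate these routes. Algae and cyanobacteria can be rich in 16:1ω7, 18:2ω6 and especially 18:3ω3. Even an inconspicuous film could dominate: new photosynthate at 2% carbon-13 is enriched by roughly 800‰, so supplying just 5% of a fatty acid pool shifts it by about 40‰. Fine root fragments could also contribute the two polyunsaturates, but explain 16:1ω7 poorly. Dark fixation by other microbes should be much smaller.

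Your colleague is probably right. I would read this pattern as most likely direct fixation by surface phototrophs, and it cannot establish that Gram-negative bacteria and fungi receive root carbon first. Cover the soil with an opaque, breathable layer from sowing, sample deeper rhizosphere soil with roots removed, and include lit and covered unplanted pots at both CO2 levels. The same labelling in lit unplanted pots would confirm that roots are unnecessary.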